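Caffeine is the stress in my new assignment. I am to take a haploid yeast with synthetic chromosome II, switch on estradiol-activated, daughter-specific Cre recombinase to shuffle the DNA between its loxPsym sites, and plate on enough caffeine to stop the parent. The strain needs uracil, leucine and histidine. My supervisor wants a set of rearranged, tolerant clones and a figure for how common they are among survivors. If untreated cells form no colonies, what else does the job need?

It needs genotypes. In haploid synthetic XII yeast selected on 8% ethanol after daughter-specific Cre induction, only about a quarter of survivors show PCR changes, despite a blank uninduced control. Most PCR negatives that are sequenced show no rearrangement either. That isn't established for chromosome II and caffeine, but if it carries over, my colony count would be badly inflated.

I will therefore retest about 20 random survivors on caffeine beside the parent and compare their PCR products across loxPsym sites. Lost tolerance means I tighten the selection. If nearly all are changed and tolerant, I continue and confirm those I keep. If many look parental, I sequence several of those at random. Hidden rearrangements call for a better PCR panel, while clean genomes call for genotyping every candidate or selecting for Cre activity.

My supervisor's figure is p + (1 − p)q, where p is the fraction changed by PCR and q is the rearranged fraction of sequenced negatives. I will attach counts and uncertainty.

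Should clean genomes be common, I will first try a heritable reporter. At the HO locus, I put URA3 and LEU2 facing each other, without start codons, between oppositely oriented wild-type loxP sites. One upstream promoter and start codon drive URA3 until inversion switches them to LEU2. I induce Cre from a HIS3 plasmid with 1 µM estradiol, initially for 8 hours, and select on caffeine without leucine, starting with three days. Keepers still get genotyped. Crediting a change with tolerance requires mapping it by backcrossing and recreating it in the parent.

My benchmate asks, "Can you count on that reporter with caffeine?"

No. It enriches for rearrangements in the synthetic XII haploid, and here I would have to verify that by genotyping its colonies. I will examine the 20 survivors first and build it if many are clean.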